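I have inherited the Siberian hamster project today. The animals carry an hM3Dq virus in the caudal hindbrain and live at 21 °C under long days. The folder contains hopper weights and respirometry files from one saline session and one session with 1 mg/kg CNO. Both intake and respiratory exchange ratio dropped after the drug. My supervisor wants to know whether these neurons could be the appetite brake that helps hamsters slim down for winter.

Before I call this an appetite brake, what else would make a hamster stop eating and run on fat? Torpor would. In mice, 1 mg/kg can drive hindbrain neurons into producing something like it, and our room is below thermoneutrality. Checking viral placement won't help, since correctly targeted cells could be responsible.

I'll first turn the existing files into hourly expenditure: kcal/h = (3.941 × VO2 + 1.106 × VCO2)/1000, with gases in ml/h. A short trough could vanish in the session average.

The real job is a dose series of saline, 0.03, 0.1, 0.3 and 1 mg/kg, with respirometry throughout and body temperature at 0, 2 and 24 hours. That range comes from one mouse circuit, so I may have to shift it for hamsters. My feeding experiments will use the smallest dose that cuts intake while the animals stay warm and spend energy normally.

Until then, I can tell my supervisor only that intake and the ratio fell at 1 mg/kg, with torpor-like suppression still possible.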